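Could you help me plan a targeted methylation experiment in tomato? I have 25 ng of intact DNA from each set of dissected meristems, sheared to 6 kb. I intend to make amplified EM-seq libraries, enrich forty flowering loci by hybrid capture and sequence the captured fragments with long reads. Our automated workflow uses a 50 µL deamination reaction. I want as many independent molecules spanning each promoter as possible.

Capture can only enrich molecules that survive conversion, so put your effort into the denaturation before deamination. With 6 kb fragments, the customary 20% formamide at 85 °C costs library, most likely because heat severs strands between their adapters. Neither more probe nor more PCR will replace them.

Recover the protected DNA from its beads in 6.6 µL, then bring it to roughly 67% formamide by adding 13.4 µL. Denature for 10 minutes at 80 °C and cool it immediately. Add the APOBEC mix without purifying first.

Raise your deamination volume to 100 µL if you can. The enzyme works in the 13.4% formamide this leaves, whereas your 50 µL reaction would contain 26.8%, where tolerance cannot be assumed. Once deamination is finished, clean up, amplify with a long-range polymerase that accepts uracil, and deplete short products before capture.

Greater complexity is likely but not firmly established. Divide one sample between the old and new conditions with identical cycling, especially if you must keep 50 µL. Compare yield and unique on-target molecules at equal depth. Measure conversion with an unmethylated spike-in, because plants have real non-CpG methylation.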